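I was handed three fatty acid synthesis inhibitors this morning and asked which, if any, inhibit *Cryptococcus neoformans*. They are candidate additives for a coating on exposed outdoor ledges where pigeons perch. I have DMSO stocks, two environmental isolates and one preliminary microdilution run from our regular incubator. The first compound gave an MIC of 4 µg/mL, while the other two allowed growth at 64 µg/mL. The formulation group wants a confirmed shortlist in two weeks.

Can I believe those two negatives? With this yeast and this kind of mechanism, I would hesitate if the compounds were meant to treat an infection. Tissue holds about 5% CO2, against roughly 0.04% in air, and the higher level remodels cryptococcal membranes. A lipid synthesis inhibitor can therefore seem useless in a regular incubator and still work under host conditions. The evidence for that is limited, but for a drug candidate I would compare both atmospheres.

These compounds, though, are going onto open ledges. They have to work in ordinary air, which is what the incubator supplied. Activity that appeared only at tissue CO2 levels would not earn a place on this shortlist, so I will confirm the results in the usual way.

1. I will prepare RPMI 1640 buffered to pH 7 with 165 mM MOPS. Serum and Tween 80 stay out because they provide fatty acids.
2. I will dilute each compound in twofold steps from 64 to 0.125 µg/mL, keeping DMSO constant and watching for precipitate.
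3. I will include solvent-only growth wells, uninoculated wells and our usual fluconazole quality control.
4. I will add each isolate to a final 1,000 cells/mL in 200 µL per well.
5. I will incubate the plates in air at 35°C for 72 hours.
6. Provided the controls behave, I will take the MIC as the lowest concentration that leaves the well visibly clear.
7. I will repeat the run from fresh cultures and report the values with the assay conditions.

If the preliminary pattern holds, the first compound goes forward and the other two come off the list. The formulation group will still need to test the finished coating, because a broth MIC does not establish performance on a surface.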